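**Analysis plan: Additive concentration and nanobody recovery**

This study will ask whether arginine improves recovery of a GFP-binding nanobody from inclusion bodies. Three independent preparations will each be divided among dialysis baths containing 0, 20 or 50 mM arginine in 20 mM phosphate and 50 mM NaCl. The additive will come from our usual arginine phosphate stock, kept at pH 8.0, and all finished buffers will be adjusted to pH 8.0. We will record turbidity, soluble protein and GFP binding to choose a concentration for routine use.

**Interpretation of the buffers.** A nominal pH can mislead when arginine is supplied as unneutralised base. These doses would then raise the phosphate to approximately pH 10–10.5, and correction could remove part of the protective effect, so both titrated and untitrated arms would be needed. Our stock already matches the buffer's pH and produces no such shift. We will therefore analyse the experiment as an ordinary dose comparison at pH 8.0.

**Primary outcome.** We will divide the total binding activity recovered by the mass of protein loaded, assaying all samples in the same buffer. Turbidity and soluble yield will be secondary outcomes, because neither establishes correct folding.

**Model.** We will fit concentration as a categorical factor with preparation as a block, after averaging technical replicates. Each dose will be reported as a difference from the zero-additive bath, with a confidence interval.

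**Decision.** We will adopt the concentration with the highest active recovery, preferring the lower one where the difference is negligible. Conclusions will apply to this arginine salt at pH 8.0.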